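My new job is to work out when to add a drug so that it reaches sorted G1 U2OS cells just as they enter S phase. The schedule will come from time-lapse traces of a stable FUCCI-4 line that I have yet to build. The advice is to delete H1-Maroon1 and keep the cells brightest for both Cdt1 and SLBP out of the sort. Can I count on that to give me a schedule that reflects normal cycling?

I can count on still being able to stage the cells, because Cdt1, SLBP and Geminin distinguish G1, S, G2 and M in U2OS. I cannot count on deletion to guarantee normal growth. H1-Maroon1 may slow proliferation, but the fault could lie with viral dose or selection. Deleting it is a cheap way to remove one suspect.

The gating advice is firm. Double-bright U2OS cells carry quiescence or senescence markers and cycle markedly later than G1 cells, with some arrested for days. If I collected them as my best expressers, they would drag my estimate late, and the drug would arrive after the cycling cells had entered S. So I will follow both pieces of advice.

First, I will digest the mTurquoise2-SLBP plasmid with EcoRI, purify the backbone on a gel, religate it and have the junction sequenced. I will add SV40-driven resistance at the MluI sites, giving one vector neomycin and the other hygromycin.

After packaging and transduction, I will keep the cells under selection for four to seven days, using 200 µg/mL G418 and 150 µg/mL hygromycin unless my kill curves call for other doses.

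Next come three to four days of counts beside parental U2OS. Matching growth lets me move on. Slower growth sends me back to the viral dose, the selection and the reporters I kept.

For the sort, I will let at least 48 hours pass after splitting and take the population with low Geminin, low Cdt1 and moderate SLBP, staying clear of the double-bright corner.

I will then film those cells and outline nuclei from the three merged channels, checking divisions by hand because this misses nuclei during cytokinesis. I will set the dosing time from the S-entry times in those tracks and use the identical gate for the drug experiment.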